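**Compare an inducible line with wild type, even without inducer**

When you use an inducible transgene to test a dose-sensitive gene, the uninduced line can already show the phenotype. In Arabidopsis leaf mesophyll protoplasts, cells carrying the auxin biosynthesis gene YUC1 under estradiol-inducible XVE control form callus more often than wild type without any estradiol. They also outperform wild type at 0.1 µM estradiol, but not at 1 or 5 µM. Comparing induced cells only with the same line given vehicle hides the gain already present in the control, so a helpful gene could look inactive or inhibitory.

The uninduced gain probably arises because leaky YUC1 expression supplies a small, helpful dose of auxin, although the insertion site or another difference between the lines could also produce it.

Whatever the cause, compare the line with identically treated wild type at every dose, including zero. For these protoplasts, run both genotypes untreated, with vehicle, and with 0.1, 1 and 5 µM estradiol, keeping DMSO at 0.1% in all treated wells, and score callus on day 14. Try induction on day 4 as well as at plating. The day 4 schedule promotes callus more, though it both starts later and shortens exposure, so copy the whole schedule before varying it.

To check your own line, culture it beside wild type with vehicle only, and measure both the phenotype and the transgene's transcript. Use transgene-specific primers, since native expression, which rises during protoplast culture for YUC1, could mask a small leak. A changed phenotype with transgene transcript fits a leak, which you should confirm in an independent line. A changed phenotype without it suggests another line effect or a leak below detection. Transgene transcript with an unchanged phenotype means that the leak has no detectable effect on this baseline.

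This pattern holds for XVE-YUC1 in Col-0 protoplasts grown in medium that already contains auxin and cytokinin. Don't assume that the uninduced gain, the helpful dose or the timing carries over to other lines, genes, inducible systems or culture conditions.

Induced versus vehicle remains a valid test when the uninduced line matches wild type in expression and phenotype, and estradiol does not affect wild type. Comparisons within a line are also right for choosing its best dose or induction day, because every treatment shares the same baseline.

Before treating the uninduced line as a negative control, check it against wild type. If its phenotype differs, keep identically treated wild type as the comparator at every dose.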